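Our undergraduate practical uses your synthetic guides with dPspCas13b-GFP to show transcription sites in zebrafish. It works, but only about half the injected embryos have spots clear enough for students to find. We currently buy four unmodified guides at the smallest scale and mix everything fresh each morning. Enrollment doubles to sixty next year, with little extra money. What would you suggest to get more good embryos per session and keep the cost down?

I'd switch to protected guides, because unmodified ones can degrade before students start looking. Order 2'-O-methyl and phosphorothioate modifications on just the first three nucleotides of the 5' spacer end, with no dye. The 3' end is the direct repeat that dPspCas13b recognizes, and it needs no protection for imaging through gastrulation. These guides cost more each, so compare one with its plain version on a single clutch before committing.

- Test your four guides individually. If the target is repetitive, one or two may do the job, offsetting the upgrade.
- Stay at the smallest scale. Injections use nanoliters, so most of your guide probably ends up as leftover mix. Store single-use aliquots at -80°C and assemble just 2 to 3 µL each morning.
- Have one practiced person inject a calibrated 1 nL into the cell at the one-cell stage. Late or yolk injections give uneven labeling.
- Screen before class for healthy embryos with moderate, even GFP, since the brightest often have too much background.
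- Stagger clutches so each session gets your best stage, and mount with the cells against the glass.

To find the main problem, look at some failed embryos. Dim or patchy GFP points to injection, whereas even GFP without spots suggests guide loss, excess protein or the wrong stage.

If modified guides don't justify their price, keep the plain ones and let students share prescreened embryos. Thirty pairs with two good embryos each need about 120 injected at your present rate, or 150 with spares.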